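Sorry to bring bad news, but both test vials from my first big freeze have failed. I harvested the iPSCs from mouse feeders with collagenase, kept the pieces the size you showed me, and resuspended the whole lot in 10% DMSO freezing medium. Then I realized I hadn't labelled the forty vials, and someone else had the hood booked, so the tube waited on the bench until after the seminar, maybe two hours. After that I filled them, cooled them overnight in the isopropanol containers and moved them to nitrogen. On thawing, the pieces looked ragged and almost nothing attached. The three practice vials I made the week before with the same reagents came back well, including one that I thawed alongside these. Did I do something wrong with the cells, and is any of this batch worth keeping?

The two hours in DMSO at room temperature almost certainly did it, as prolonged warm exposure damages cells. Your practice vial recovering alongside largely clears the reagents and thawing, and your harvest sounds fine. It's an easy mistake to make once.

All forty vials had the same wait, so I wouldn't rely on any as a bank.

- If the line is still growing, or you have a practice vial or its culture, expand that and freeze again. Discard this batch once the replacement passes a test thaw.
- If these are irreplaceable, pool three or four vials into one well of a six-well plate with fresh feeders. Add 10 µM Y-27632 for the first day or two, pipette minimally and keep feeding for two weeks before giving up. Check the karyotype of anything you rescue.

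Next time, label the vials, book the hood and set out the freezing containers before harvesting. Add cold freezing medium last, working in lots of about ten vials, and get each lot into the minus 80 freezer within 10 to 15 minutes. Mix gently between vials because clumps settle quickly.

If you're interrupted before adding DMSO, the pieces can wait briefly in ordinary medium. Keep a plate growing until the test vial recovers, so a failed freeze only costs you some time.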